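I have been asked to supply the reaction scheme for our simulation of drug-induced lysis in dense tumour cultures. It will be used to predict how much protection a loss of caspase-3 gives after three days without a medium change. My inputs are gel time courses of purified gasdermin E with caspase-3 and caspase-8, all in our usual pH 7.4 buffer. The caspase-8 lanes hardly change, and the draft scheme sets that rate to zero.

That zero would decide the prediction before I ran anything. Three-day-old medium accumulates lactic acid, and the cells may acidify. Caspase-8 attacks the caspase-3 site, Asp270, markedly better at pH 6.5 and seems to bypass caspase-3 in acidified cells. I could therefore badly overpredict protection.

I need intracellular pH during treatment, and rates across that range. I will begin at pH 7.4, 7.0 and 6.5 in MES/HEPES caspase buffer at 37 °C, using 2 µM substrate with and without 100 nM of each enzyme. Samples at 0, 30 and 120 minutes will give the fraction cleaved, f. Inhibitor and D270A controls should erase the fragment at 6.5.

Provided substrate is well below Km, kcat/Km is approximately −ln(1 − f)/(E × t), with E the active enzyme concentration and t the time. I cannot borrow a correction factor, because the acid effect has only sparse, qualitative support. I will enter my own rates as functions of pH and check the simulation against separate knockdowns of the two caspases.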